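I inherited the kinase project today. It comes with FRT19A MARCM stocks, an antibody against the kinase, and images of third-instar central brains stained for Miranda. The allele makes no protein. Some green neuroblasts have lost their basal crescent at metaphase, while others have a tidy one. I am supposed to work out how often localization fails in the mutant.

Most people would begin by dividing defective neuroblasts by all green ones. But these cells sometimes shut down tub-GAL80 heritably without recombining, so my denominator could include heterozygotes and understate the defect. I will stain new brains for the kinase, call each genotype with the Miranda channel hidden, and score crescents in confirmed mutants, recording how many clones fail. I also need clones per lobe from matched, unheated siblings, counting empty lobes. That rate divided by the induced rate tells me roughly what fraction could look tidy without being mutant.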